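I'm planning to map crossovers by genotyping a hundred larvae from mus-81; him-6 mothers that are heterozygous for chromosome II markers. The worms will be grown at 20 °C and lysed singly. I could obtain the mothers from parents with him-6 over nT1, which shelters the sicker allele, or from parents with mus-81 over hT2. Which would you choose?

Your options give the same nominal genotype through different parents. That doesn't guarantee equivalent animals, because a balancer's presence in one generation can affect how successfully the next one breeds, even without being inherited.

You need living larvae, and this is a genotype for which the route matters. Mothers derived from nT1 give no viable progeny, so you would probably have nothing to map, and might decide that the experiment was impossible.

Choose hT2. With mus-81/hT2; him-6 parents, about 15–20% of the homozygotes' eggs hatch. The explanation is unknown and the direct evidence limited, so run a pilot in your marker background. Take non-green L4 daughters of green parents and allow about 700 eggs for a hundred larvae. Should none hatch, obtain the mothers by genotyping offspring of unbalanced heterozygotes before attributing the failure to the two mutations.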